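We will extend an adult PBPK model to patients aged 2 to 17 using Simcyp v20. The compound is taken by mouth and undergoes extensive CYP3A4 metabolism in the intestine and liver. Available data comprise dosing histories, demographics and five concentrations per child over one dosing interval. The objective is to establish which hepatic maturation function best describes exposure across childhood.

Design. Liver and gut ontogeny will be separate factors in six simulations. Salem and Upreti hepatic functions will each be crossed with maturing, flat and Upreti intestinal functions, all entered manually. CYP3A5 ontogeny will remain constant. Age-specific exports of organ abundances, intestinal availability and clearance will document each configuration.

Rationale. This release couples Salem to intestinal maturation and Upreti to none, which confounds a comparison of defaults. At high gut extraction, an unsuitable intestinal curve alone can roughly double predicted AUC.

Endpoints. Fold error (FE) will be prediction divided by observation for AUC, trough and Cmax, with the last predicted at the observed peak time. We will report bias, 10^mean(log10 FE), and absolute average fold error, 10^mean(|log10 FE|), accepting values up to 2 for the latter.

Decision. We will favour the pairing with low error and an FE-versus-age slope near zero. Should the hepatic ranking vary across intestinal curves, we will conclude that these oral data cannot identify liver maturation. Upreti in both organs has limited, inconsistent support and must pass the same checks as every other pairing.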